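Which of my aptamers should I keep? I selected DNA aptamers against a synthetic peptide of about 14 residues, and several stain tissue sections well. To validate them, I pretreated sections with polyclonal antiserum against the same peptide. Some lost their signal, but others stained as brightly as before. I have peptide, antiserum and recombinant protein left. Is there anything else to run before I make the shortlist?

Best answer: Keep the unblocked ones for now. A linear epitope can be just seven or eight residues long, so your peptide has room for two. The animal may have responded to only one, while aptamer selection takes no account of immunogenicity. Persistent staining could therefore come from a free part of your target or from another molecule. Extra serum won't supply antibodies the animal never made.

The most useful test is whether your aptamer binds peptide that the antibodies are already holding.

1. Load protein A beads with your blocking antiserum and wash them.
2. Give half the beads 3 µM peptide for an hour, and give the rest buffer. Wash three times to remove free peptide. Pre-immune beads make a useful check for peptide sticking.
3. Incubate each aptamer separately with both preparations, starting at 1 µM for an hour. Include one that was blocked in tissue.
4. Wash three times, elute in 0.15 M NaOH and neutralise with equimolar HCl.
5. Run replicate real-time PCRs against a standard curve, and divide copies recovered with peptide by copies recovered without.

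If the unblocked aptamer is enriched while the blocked one stays near background, that supports separate epitopes. There is no established cutoff.

Next, go back to tissue. Premix about 250 nM aptamer with a 50-fold molar excess of recombinant target, and stain with the mixture. The signal should drop, while that of an aptamer against an unrelated protein should hold. Also use your aptamer for a pull-down from homogenate, and blot with an antibody against the target.

If everything agrees, keep it and report binding consistent with an uncovered epitope. Failure with working controls makes off-target binding more likely. Until then, its specificity is unresolved. Little is known about how often antisera leave such gaps, and these tests cannot exclude additional targets, so use knockout tissue too if you can.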